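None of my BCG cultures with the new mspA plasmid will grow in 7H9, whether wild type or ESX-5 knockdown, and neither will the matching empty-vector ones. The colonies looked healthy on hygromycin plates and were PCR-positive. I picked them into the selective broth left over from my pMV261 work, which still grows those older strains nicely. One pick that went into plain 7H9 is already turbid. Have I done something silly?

Probably just a small, common slip: standard pMV261 carries kanamycin resistance, so your leftover broth presumably contains kanamycin, while your new plasmids were selected on hygromycin. That would explain why the empty-vector cultures also fail, the old strains thrive and the pick in plain 7H9 grows.

1. Check the bottle label or your notes against the new plasmid's resistance marker.
2. Make fresh 7H9 with your usual supplement and detergent, plus hygromycin at 50 µg/mL. For the knockdown, also include whatever maintains its own construct, and keep it under permissive conditions.
3. Pick fresh colonies from the hygromycin plates into 2 to 5 mL, since those that sat in kanamycin may be dead.
4. To confirm the cause, dilute the turbid culture into old broth, fresh hygromycin broth and plain broth. Growth in all but the old broth settles it. If only the plain broth grows, check the hygromycin concentration and whether that culture is really your transformant.

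The turbid pick may save you some time, but check it by acid-fast stain and PCR and regrow it under hygromycin before freezing stocks, since it has had a chance to lose the plasmid. If it clouded within a day or two, suspect contamination, as that is too quick for BCG from a colony.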